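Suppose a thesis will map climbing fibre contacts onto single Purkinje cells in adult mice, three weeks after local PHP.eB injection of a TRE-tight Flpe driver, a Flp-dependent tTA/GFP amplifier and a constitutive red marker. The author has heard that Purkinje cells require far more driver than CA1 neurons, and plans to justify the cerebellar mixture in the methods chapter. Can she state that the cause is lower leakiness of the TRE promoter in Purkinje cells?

No. She can state that Purkinje cells at a driver:amplifier ratio of about 1:30 are as sparse as CA1 cells at 1:10,000–1:1,000, but leakiness is only one candidate explanation. Following how a cell becomes green shows why, and also yields the procedure.

1. A cell must receive both vectors. How often this happens depends on dose, spread and uptake.
2. The driver must make enough Flpe to switch the amplifier on, after which tTA boosts expression. Cells holding more viral genomes are likely to cross this threshold more readily.
3. The labelled fraction, f = green and red Purkinje cells / all red Purkinje cells, therefore combines delivery with switching. Lower TRE leakiness, different promoter activity, or different spread and uptake could each reduce f. The marker shows that a cell was infected without revealing how many driver copies it holds, so the count cannot choose among these accounts.
4. Driver dose sets the labelled fraction in CA1, but the same dose need not give the same fraction elsewhere. She must measure f in her target region while varying only the driver.
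5. For 1:30, she mixes 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker, giving 0.1 µl of driver stock per 3 µl of amplifier. Hundredfold and thousandfold driver dilutions give 1:300 and 1:3,000. She adjusts these if her titres differ from 1.85 × 10^13 vg/ml for driver and 1.33 × 10^13 vg/ml for amplifier.
6. She injects 250 nl locally and measures f at three weeks, allowing for a denser centre and excluding interneurons. She picks the ratio with separable arbors, so that each contact can be assigned to one cell.

She should begin with 1:30, justify her final mixture by those counts, and mention leakiness as one possibility alongside the others.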